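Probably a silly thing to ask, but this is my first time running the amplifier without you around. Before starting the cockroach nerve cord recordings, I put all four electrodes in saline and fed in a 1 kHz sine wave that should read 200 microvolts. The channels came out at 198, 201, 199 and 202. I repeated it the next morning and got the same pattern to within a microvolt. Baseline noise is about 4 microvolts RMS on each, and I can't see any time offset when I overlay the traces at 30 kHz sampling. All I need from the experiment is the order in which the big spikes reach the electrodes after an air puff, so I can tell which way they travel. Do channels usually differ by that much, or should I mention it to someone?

Yes, channels usually differ by that much, and there's nothing to report. All four are within 1% of the expected value, the pattern repeats, and 4 microvolts RMS is a healthy baseline for recording big spikes. Gain differences that small won't change the arrival order, and your overlay shows that the channels line up in time.

Put the numbers in your notebook and go ahead. As you place the electrodes, note which channel sits where along the cord, so that you can translate the spike order into a direction.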